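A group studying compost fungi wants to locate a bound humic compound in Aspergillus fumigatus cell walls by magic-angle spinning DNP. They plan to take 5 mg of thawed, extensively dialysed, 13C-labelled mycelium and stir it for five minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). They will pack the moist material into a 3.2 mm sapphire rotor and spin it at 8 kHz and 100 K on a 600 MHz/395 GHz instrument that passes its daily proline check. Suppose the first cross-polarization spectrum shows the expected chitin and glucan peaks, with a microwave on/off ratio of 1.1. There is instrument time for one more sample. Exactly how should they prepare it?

An on/off ratio of 1.1 means that almost no enhanced polarisation reaches the wall carbohydrates. The expected chitin and glucan peaks show that labelled material is present and cross-polarization works. The proline check makes a microwave or field fault unlikely, and although AMUPol is less efficient at 600 MHz than at lower fields, it should do far better than this.

The radical is fresh, its concentration is conventional, and the solvent normally forms a good glass. Water carried by 5 mg of mycelium should dilute 50 µL only modestly. Changing the radical or deuteration therefore has little justification.

Chemical reduction of the nitroxide deserves consideration, since cells and humic material can both donate electrons. Extensive dialysis should have removed most small reductants, however, and the solution supplies about a micromole of nitroxide groups, a substantial demand for a minor bound component. Melanin or humic radicals could shorten relaxation times, but nothing given indicates enough of them to abolish enhancement.

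Delivery is the weaker step. Mycelium forms tangled clumps with dense walls, and five minutes of stirring in viscous glycerol may only coat them. Packing the moist solid then leaves much of the radical behind. Proton spin diffusion carries polarisation over distances far smaller than a clump, so most of the sample would give ordinary, unenhanced peaks. Adding more radical would not close that distance, whereas grinding should.

They should blot another 5 mg of the dialysed mycelium and grind it gently by hand in a small chilled mortar with 50 µL of the same fresh 10 mM AMUPol solution for about fifteen minutes, until it forms a uniform wet paste. They should pack that paste, with its absorbed liquid, into the sapphire rotor and freeze it promptly to limit reduction, keeping the acquisition settings unchanged. I am moderately confident of a substantial improvement, although poor penetration remains an inference.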